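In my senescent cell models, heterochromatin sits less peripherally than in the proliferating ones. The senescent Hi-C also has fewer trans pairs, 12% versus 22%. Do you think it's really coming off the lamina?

It may be, but these models can't establish it yet. Lamin B1 loss and detachment of heterochromatin are common in senescence, particularly in oncogene-induced cells that form senescence-associated heterochromatin foci (SAHF). However, Hi-C models infer radial position largely from trans contacts, and a drop from 22% to 12% could weaken radial ordering enough to make heterochromatin appear to move inward.

The trans difference could itself be biological or technical. Larger nuclei and more compact territories can reduce contacts between chromosomes, while extra random ligation could inflate the proliferating value. See whether it holds across replicates, and compare mitochondrial-to-nuclear pairs as a rough measure of background.

The quickest check is to look at what else moves. If active regions shift outward and everything converges on the same mean radius, suspect weak restraints. If particular lamina-associated domains move inward while others stay peripheral, real detachment is more likely.

Check the trans probability cutoff too, since rare contacts collectively position chromosomes and more may fall below it in the senescent map. For 1,000 structures at 200 kb, lower it in stages to about 0.002 in both conditions and see whether the shift persists. Other setups or noisy maps may need a different value.

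Next, match the sequencing depth, randomly thin the proliferating trans pairs until they make up 12% of the total, then rebalance and remodel with three seeds. That means keeping about 48% of them if the cis count is unchanged. If this reproduces the senescent pattern, the trans deficit alone can explain your result, though detachment could still be happening. Use measured nuclear dimensions for each condition too, because senescent nuclei are often larger and flatter, and compare distances to the envelope as well as radial positions.

To settle it, I would do 3D FISH on two or three of the most shifted domains and one predicted to stay put, scoring 50 to 100 nuclei per condition in each replicate. Mark the edge with lamin A/C, since lamin B1 will be faint. H3K9me3 and lamin A/C staining is a quicker first look, while lamin A/C pA-DamID gives a genome-wide answer. Include quiescent cells if you can, so that you can separate senescence from simply leaving the cell cycle.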